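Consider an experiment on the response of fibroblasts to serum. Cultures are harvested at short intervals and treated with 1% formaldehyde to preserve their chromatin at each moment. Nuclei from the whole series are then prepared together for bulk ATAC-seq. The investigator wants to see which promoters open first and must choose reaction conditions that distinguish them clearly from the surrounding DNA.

The usual choice is to borrow 37 °C from native protocols, but this sacrifices promoter signal. Fixation reverses the response to heat: tagmenting at 55 °C reduces transcription start site enrichment in native nuclei, yet multiplies it by about 1.5 in fixed ones. The investigator should therefore incubate every sample with Tn5 at 55 °C for 30 minutes. CTCF sites may also benefit, while mitochondrial reads rise and enhancer coverage dips slightly. Since this behaviour is documented in just one cell type, a preliminary comparison of enrichment at both temperatures is prudent.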